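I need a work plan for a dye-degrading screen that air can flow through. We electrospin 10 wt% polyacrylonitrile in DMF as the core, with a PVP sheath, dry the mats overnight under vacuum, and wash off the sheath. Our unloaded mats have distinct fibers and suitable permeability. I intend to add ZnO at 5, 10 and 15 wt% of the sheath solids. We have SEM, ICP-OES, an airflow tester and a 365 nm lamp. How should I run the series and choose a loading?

The thing to establish before loading a removable sheath is how the core becomes solid. When the core is uncured silicone, neighboring ZnO can leave the fibers merged into an airtight film after washing, and the particles are better attached once curing and washing are complete. Your core is polyacrylonitrile, which solidifies as the DMF evaporates and has no cure to disturb. Your planned series is therefore a sensible way to proceed.

1. Prepare the three sheath mixtures. For each gram of total solids, use 50, 100 or 150 mg of ZnO and make up the rest with PVP. Sonicate the powder in the solvent before dissolving the polymer.
2. Spin at least three mats per loading, along with unloaded ones. Keep humidity and mass per area similar, so that differences can be attributed to the oxide.
3. Dry overnight under vacuum as usual, and look for beads or particle clumps by SEM.
4. Remove the sheath with your established wash, then dry to constant weight.
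5. Digest a weighed portion and determine zinc by ICP-OES. Multiply the zinc mass fraction by 1.245 to obtain the ZnO fraction. Use this figure in comparisons, because particles can wash away with the PVP.
6. Image the finished screens and record airflow at one fixed pressure drop, such as 100 Pa, at several positions.
7. Soak equal areas in dye solution in the dark until absorbance steadies. Switch on the lamp and follow absorbance over time. Illuminate an unloaded screen in the same way, so that fading from light alone is not credited to ZnO.
8. Select the smallest loading that removes dye fast enough for your purpose while meeting your airflow requirement. Run that screen through several further dye cycles to see whether its activity lasts.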